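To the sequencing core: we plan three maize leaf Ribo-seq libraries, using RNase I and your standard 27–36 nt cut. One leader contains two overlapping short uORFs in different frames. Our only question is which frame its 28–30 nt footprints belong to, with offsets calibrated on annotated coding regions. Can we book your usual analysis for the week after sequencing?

Sampling a short region through a narrow size window can mislead, because whatever falls outside the window goes uncounted. This cut loses the 21–25 nt footprints attributed to vacant A-sites, which can concentrate near starts, so it probably understates uORF occupancy against a main ORF. Labs' findings vary, and anyone wanting that ratio should check it in 20–38 nt libraries.

For the loss to matter, though, the answer must depend on the missing reads. Yours depends on the positions of 28–30 nt reads, which the cut retains. Removing shorter fragments cannot move those into another frame.

Go ahead with the standard cut and book that week. We will calibrate the offset for each length, confirm periodicity on coding regions, and report the leader's frame counts for each replicate.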